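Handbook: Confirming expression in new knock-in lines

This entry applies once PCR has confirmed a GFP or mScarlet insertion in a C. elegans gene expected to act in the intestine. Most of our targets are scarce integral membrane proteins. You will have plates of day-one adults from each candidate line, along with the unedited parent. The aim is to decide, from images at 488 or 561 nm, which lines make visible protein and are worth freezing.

1. Plan to heat-fix half of each sample. Live gut granules fluoresce in both channels, so a good line can look just like its parent.
2. Check the target's location. Membrane-anchored fusions generally survive heating. Soluble, peripheral membrane, nuclear interior and mitochondrial fusions dim or become disorganized, so score those live.
3. Rinse worms in S medium and leave a minimal volume. Omit levamisole, which can distort nuclei during fixation.
4. Add about 1 ml of 95°C water, cool promptly, and return the settled worms to S medium. This removes nearly all granule fluorescence without chemical fixative. Try a few seconds to a minute and keep the shortest effective exposure.
5. Image heated and live worms, parent included, on one day with identical settings. The supporting evidence is limited and qualitative, so calculate (fixed − background)/(live − background) from the parent's mean gut intensities. It should be far below one.
6. Compare each fusion's brightness and pattern with live siblings in granule-free areas, because glowing protein may still have moved. Expect a rounder lumen after heating.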